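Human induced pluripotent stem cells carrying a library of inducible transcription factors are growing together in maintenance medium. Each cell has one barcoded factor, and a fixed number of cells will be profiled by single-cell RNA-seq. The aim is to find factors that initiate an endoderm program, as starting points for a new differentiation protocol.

Suppose undifferentiated cells grow as exp(rt), while responders, dividing less and dying more, grow as exp((r − Δr)t). Their ratio falls as exp(−Δr × t). Losing one doubling daily thus leaves an eighth after three days, so waiting for fuller differentiation can remove the strongest candidates.

It follows that you should harvest at the earliest clear response, which is about 24 hours for mouse ES cells in serum/LIF. Human timing needs its own calibration. Induce known strong and weak factors separately, measuring markers, counts, and death at 12, 24, 48, and 72 hours.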